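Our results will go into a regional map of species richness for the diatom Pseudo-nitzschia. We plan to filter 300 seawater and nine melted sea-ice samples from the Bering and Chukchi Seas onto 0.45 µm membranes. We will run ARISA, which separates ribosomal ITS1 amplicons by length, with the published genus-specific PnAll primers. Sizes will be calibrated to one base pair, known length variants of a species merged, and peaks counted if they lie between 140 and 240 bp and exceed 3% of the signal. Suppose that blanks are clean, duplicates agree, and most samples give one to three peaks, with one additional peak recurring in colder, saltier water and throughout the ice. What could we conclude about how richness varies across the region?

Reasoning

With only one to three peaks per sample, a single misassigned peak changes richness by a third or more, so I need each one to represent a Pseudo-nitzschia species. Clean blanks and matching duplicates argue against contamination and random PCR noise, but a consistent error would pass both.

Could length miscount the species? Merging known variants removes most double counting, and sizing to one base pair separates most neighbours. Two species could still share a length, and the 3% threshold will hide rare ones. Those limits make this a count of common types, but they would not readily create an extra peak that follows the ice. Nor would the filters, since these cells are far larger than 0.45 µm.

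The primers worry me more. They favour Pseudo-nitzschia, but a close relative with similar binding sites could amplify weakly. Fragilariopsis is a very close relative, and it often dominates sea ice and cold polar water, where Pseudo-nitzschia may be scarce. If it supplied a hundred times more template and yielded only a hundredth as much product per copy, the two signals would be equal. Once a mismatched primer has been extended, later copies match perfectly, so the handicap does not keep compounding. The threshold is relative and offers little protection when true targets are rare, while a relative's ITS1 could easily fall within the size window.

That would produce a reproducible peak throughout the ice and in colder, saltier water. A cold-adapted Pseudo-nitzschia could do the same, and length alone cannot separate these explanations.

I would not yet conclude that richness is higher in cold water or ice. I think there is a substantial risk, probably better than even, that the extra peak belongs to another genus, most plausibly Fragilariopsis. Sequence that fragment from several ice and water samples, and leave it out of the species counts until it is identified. Can the remaining peaks be trusted, then? They come from the same primers and were accepted by the same size window. The extra peak drew attention because it follows the ice, but a relative spread throughout the region would leave no such clue. I have no grounds to call any particular one foreign, yet falling between 140 and 240 bp does not establish its genus either. Each length needs a sequence behind it before it counts as a species. That should be manageable, because the same lengths will recur and only a few representative samples are needed for each.

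Build the map from peaks whose lengths match sequenced Pseudo-nitzschia products from this region, and report other genera and unassigned peaks separately. Recalculate richness with the unassigned peaks included to see whether any geographical pattern depends on them. I am confident that the raw counts cannot establish a richness gradient, although the identity of the extra peak remains a suspicion. Even the verified map will describe only the types common enough to pass your 3% threshold.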